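Peptide coatings for etched teeth are meant to guide new mineral into aligned, hard enamel. Testing them in a strongly supersaturated bath seems efficient, but can produce disordered deposits regardless of coating, probably because mineral precipitates on its own. Slower growth over about six days reveals a good coating. More generally, abundant feedstock can let undirected products overtake directed ones.

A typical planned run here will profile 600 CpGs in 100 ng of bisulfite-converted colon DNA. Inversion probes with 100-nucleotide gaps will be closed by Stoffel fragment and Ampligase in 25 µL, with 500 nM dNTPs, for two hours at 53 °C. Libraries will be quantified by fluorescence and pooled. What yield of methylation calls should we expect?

The dNTPs are our feedstock, correct circles our aligned enamel, and empty or chimeric circles our stray deposit. Calls may therefore be scarce even when library concentration looks healthy, since empty circles amplify too.

More dNTP can mean fewer inserts in this method. The resemblance to enamel doesn't establish why, and results elsewhere are mixed, so verify it with each panel.

1. Start at 5–50 nM dNTPs, regardless of Km. Even 5 nM supplies about forty times what these gaps need.
2. Fill for 16 hours at 50 °C.
3. Sequence a pilot of 5, 50 and 500 nM at 50 and 53 °C.
4. Among conditions with high insert fractions, adopt the one covering most targets, allowing for about half of an unbalanced panel to fall short.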